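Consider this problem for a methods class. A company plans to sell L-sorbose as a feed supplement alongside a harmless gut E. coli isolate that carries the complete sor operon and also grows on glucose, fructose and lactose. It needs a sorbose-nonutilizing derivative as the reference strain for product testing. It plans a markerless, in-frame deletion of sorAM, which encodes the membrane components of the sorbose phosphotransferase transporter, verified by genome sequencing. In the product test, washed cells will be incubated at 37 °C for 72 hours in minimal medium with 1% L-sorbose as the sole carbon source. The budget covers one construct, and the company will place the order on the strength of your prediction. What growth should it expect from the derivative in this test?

The obvious prediction is no growth, because deleting sorAM removes the dedicated route for importing and phosphorylating sorbose. That holds only if nothing else can supply the remaining pathway.

Carryover is an unlikely source of sustained growth, since the cells are washed and their reserves are small. Trace sugars in the sorbose would give only a brief, limited rise. A verified deletion cannot simply revert. However, an in-frame deletion is designed to preserve neighbouring functions, so the regulator, sorbose-1-phosphate reductase and glucitol-6-phosphate dehydrogenase should all remain available. Any other source of sorbose 1-phosphate could therefore restore growth.

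There is a plausible source. L-sorbose differs from D-fructose in configuration only at carbon 5, and the fructose phosphotransferase system phosphorylates its substrate at carbon 1. Acting on sorbose, it would deliver exactly the intermediate required. Growth on fructose suggests that this system is functional in the isolate.

Poor affinity might make that route negligible at low concentrations, but 1% sorbose is 10 g/L, and 10 g/L divided by 180 g/mol is about 56 mM, far above the micromolar concentrations at which such transporters handle their preferred sugars. No glucose or fructose is supplied to compete. Weak expression could delay growth, but 72 hours allows slow uptake to become visible and could select variants with increased transporter expression.

The company should therefore expect delayed or slower, but appreciable, growth from the sorAM derivative. Confidence is moderate, because the bypass is inferred from sugar structure and transporter behaviour and has not been measured in this isolate. The single construct should instead be a markerless deletion of the whole sor operon, removing the downstream catabolism along with the transporter. That strain is very likely to show no sustained growth in the stated test.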